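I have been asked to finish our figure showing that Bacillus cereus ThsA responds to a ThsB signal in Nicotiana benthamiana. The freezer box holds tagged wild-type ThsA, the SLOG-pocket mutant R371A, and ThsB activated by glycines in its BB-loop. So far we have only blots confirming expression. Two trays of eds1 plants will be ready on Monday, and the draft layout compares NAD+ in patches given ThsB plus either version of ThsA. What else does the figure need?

The layout assumes that R371A rests at basal activity. But the SLOG domain appears to hold the NADase off as well as sense the signal, and in these leaves R371A can drain NAD+ and kill tissue unaided. My negative control could look positive.

So the comparison I need most is R371A alone against wild type alone, at similar protein levels. I will put empty vector, catalytically dead N112A and constitutive SARM1 beside them, then repeat the set with active ThsB and its catalytic-glutamate mutant. Each strain starts at OD600 0.4, with empty vector bringing the total to 0.8. If ThsB depletes NAD+ or kills alone, I will dilute it until it does neither.

I will sample NAD+ at 40 hours, follow ion leakage from day three and score death on days five to six. If R371A alone lowers NAD+ further than wild type does, I will label it autoactive and check that adding N112A abolishes the effect. Another pocket substitution could misbehave too, so the figure's claim will rest on wild-type ThsA with active versus dead ThsB.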